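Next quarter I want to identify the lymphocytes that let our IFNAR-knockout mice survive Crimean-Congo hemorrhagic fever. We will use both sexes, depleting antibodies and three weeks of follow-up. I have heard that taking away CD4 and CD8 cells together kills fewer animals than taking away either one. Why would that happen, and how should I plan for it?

It does happen with at least one usually survivable isolate, but the cause has not been established. The remaining subset might inflict fatal damage when its partner is missing. Alternatively, singly depleted mice might die of virus growing late or in other organs, although that by itself leaves the better survival after double depletion unexplained.

Your design need not assume either account. Set up isotype, anti-CD4, anti-CD8 and combined groups in the same cohort, balancing sexes and total antibody. A workable schedule is 200 µg intraperitoneally two days before infection and 3, 10 and 17 days afterward. Reserve animals for a day 8 check of liver T cells.

Alongside deaths, record daily weight and day 21 tissue RNA in survivors. These expose the slower recovery and poorer clearance that the combined group's survival conceals.

Other labs see other patterns. With mouse-adapted virus in wild-type mice, for instance, no depletion clearly alters survival. Treat your first cohort as the check on your own model, and budget for a repeat if either single group does worse than the combination.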